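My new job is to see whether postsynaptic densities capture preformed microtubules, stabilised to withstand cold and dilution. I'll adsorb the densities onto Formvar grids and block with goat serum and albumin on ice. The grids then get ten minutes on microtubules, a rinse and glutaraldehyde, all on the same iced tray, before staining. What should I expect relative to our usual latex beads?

People will ask whether the microtubules will fall apart, but these are stabilised. What catches my eye is that binding is scored on a supposedly neutral support. Such materials can keep proteins through many slight attractions, as cotton probably does when it lowers the antibody recovered from fish mucus. That requires available sites, and in the polymerization assay, Formvar blocked on ice can hold microtubules once it reaches 37°C. Chance contacts then inflate binding unless the grid is blocked again warm.

My grids, however, stay on ice until they are fixed. The block is used at the temperature at which it was applied, and assays kept cold don't need the warm step. I'll follow the ordinary protocol, expecting some background contacts on the beads and a clearly higher fraction on the densities if they do capture microtubules.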